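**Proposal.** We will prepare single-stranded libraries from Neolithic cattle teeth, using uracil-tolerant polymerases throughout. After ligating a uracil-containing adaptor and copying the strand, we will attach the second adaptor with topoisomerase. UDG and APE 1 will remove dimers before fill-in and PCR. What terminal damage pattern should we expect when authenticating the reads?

**Review.** Stalling at damaged bases is the usual worry, but your polymerases read through uracil. My concern is a cleanup applied while the evidence is still exposed. Such steps can take away a delicate component and spare the sturdier ones used for quality control. Filtering concentrated baculovirus, for example, can cut its delivery of protein while barely affecting gene delivery, probably by shearing its envelope.

Your delicate component is the uracil formed by cytosine deamination, which UDG attacks even after copying. Expect the 3′ C-to-T rise to disappear while the 5′ rise persists, an unexplained asymmetry. With yield and mapping rate looking normal, you might wrongly blame the teeth.

Please replace the adaptor's uracil with the abasic analogue dSpacer, specify HPLC purification, and drop both enzymes. Budget for a blank and a dilution series, because dimer suppression is weaker at very low input. Shallow sequencing should then show C-to-T rising at both ends.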